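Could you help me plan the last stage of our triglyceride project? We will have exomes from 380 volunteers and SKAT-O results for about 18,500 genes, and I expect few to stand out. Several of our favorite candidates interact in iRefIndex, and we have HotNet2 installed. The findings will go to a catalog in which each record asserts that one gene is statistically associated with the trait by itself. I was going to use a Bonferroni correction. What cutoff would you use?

Keep Bonferroni. A strict cutoff causes trouble when it selects the genes that HotNet2 will heat. In underpowered simulated exomes, that costs sensitivity or stops the program from running, so the starting input there is everything below a false discovery rate of 0.5, with a minimum of 20 genes. Your catalog records each assert a single-gene association, and that relaxed selection cannot support such a statement.

Here is the plan I would follow.

1. Settle your variant filters and covariates, including ancestry, before you see any association results.
2. Run SKAT-O and check the p-values for inflation.
3. Divide 0.05 by the number of tests. One test for each of 18,500 genes gives about 2.7 × 10⁻⁶. If you try several variant groupings per gene, correct for those too.
4. Hold your favorite candidates to the same threshold, whoever their interaction partners are.

Submit the genes that clear it, along with their p-values and your sample size. If none does, make no association claims in the catalog.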